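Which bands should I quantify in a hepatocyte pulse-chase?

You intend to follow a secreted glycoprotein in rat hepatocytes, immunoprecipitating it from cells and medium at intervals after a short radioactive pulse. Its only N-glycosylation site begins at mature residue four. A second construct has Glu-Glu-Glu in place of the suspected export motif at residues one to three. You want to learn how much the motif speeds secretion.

Pulse-labeled chains normally lose their signal peptide and gain their glycan as they enter the ER. Both events affect mobility, and the glycan can also affect folding and export. When Cab45 is translated with semi-permeabilized human cells, the equivalent substitution prevents glycosylation while leaving cleavage and the sequon intact. Laboratories have had mixed results, so treat this as a reason to test your hepatocyte protein. Otherwise, you could credit the motif with a delay caused by a missing sugar.

1. Immunoprecipitate both proteins immediately after the pulse.
2. Digest half of each sample with PNGase F, and run all four portions on one long gel.
3. Confirm that digestion lowers wild type.
4. Read an equal drop in the mutant as a retained glycan. A smaller or absent drop, ending level with digested wild type, indicates cleaved protein that lacks a glycan.

If the glycan is retained, chase your original pair. If it is lost, put an Asn-to-Gln substitution at the site in both constructs and take the secretion half-times from those.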